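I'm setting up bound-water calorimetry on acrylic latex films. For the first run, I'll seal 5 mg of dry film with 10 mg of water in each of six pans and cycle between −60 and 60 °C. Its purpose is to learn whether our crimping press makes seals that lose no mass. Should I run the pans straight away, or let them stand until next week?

A dry film scanned just after wetting raises the question of whether a slow process is being cut short and scored as absent. That is how an overnight antibiotic plate misses survivors whose colonies appear on the second day. With these films, prompt scanning can hide freezing bound water and understate the total bound, probably through slow penetration, which is why measuring those quantities takes a week's immersion.

To mislead you, however, the unfinished process has to affect the quantity you care about. Your films may well be incompletely hydrated, but a pan weighs the same wherever its water sits, and there is ample liquid to challenge the seal either way.

Run them straight away. Weigh each sealed pan, cycle it, let it return to room temperature with its outside dry, and reweigh. Accept the seals if the masses agree within your balance's repeatability.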